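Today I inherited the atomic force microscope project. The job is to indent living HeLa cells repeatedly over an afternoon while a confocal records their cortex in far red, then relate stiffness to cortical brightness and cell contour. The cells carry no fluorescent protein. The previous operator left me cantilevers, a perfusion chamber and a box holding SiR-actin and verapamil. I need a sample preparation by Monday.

My cantilever will feel whatever the stain does to the cortex. SiR-actin stabilises filaments and can give HeLa cells aggregates and blebs even at 100 nM for six hours, or blebs within an hour alongside verapamil. I would risk indenting structures I had created. I will buy SiR-XActin, which binds much more loosely, and apply 0.5–1 µM two hours ahead without verapamil. It rinses out readily, so I will skip washing and add it to the perfusate. I cannot assume mechanics are untouched, so I will check stiffness and blebbing against solvent-only cells.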